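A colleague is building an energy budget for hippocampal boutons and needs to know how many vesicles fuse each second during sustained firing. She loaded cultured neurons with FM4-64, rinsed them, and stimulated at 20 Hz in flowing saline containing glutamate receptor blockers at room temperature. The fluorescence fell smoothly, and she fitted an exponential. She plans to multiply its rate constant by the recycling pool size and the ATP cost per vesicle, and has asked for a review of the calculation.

The ATP estimate is likely to be too low, because the fit counts a fusion fully only if the dye escapes before the membrane is retrieved. FM4-64 leaves membranes slowly, and perfusion removes only what has already entered solution. Roughly, k(observed) = f × k(true), where f is the fraction of dye lost per fusion. If half stays behind, her ATP estimate is about halved. She should measure the rate again as follows.

1. After loading, wash with about 1 mM Advasep-7 or Captisol, which are β-cyclodextrin dye scavengers.
2. Keep the scavenger flowing with the blockers through the baseline and every train. This matters most, since an earlier wash cannot capture dye exposed during stimulation.
3. Record a few minutes of baseline, and reject runs losing over about 1.5% per minute. Applying that limit to individual boutons would disproportionately discard dim ones.
4. End with 100 seconds at 20 Hz, subtract the residual fluorescence, and normalize to baseline.
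5. Calculate k = −(dF/dt)/F in 20-second windows, using each window's starting fluorescence. Fit one exponential only if k holds steady.

Laboratories have had mixed results with scavengers, so she should test clearance herself by comparing FM4-64 alone, FM4-64 with scavenger, and the faster-dissociating FM2-10 with scavenger. If FM2-10 still destains fastest, clearance needs improving. A brief train, measured between the rests on either side, should also give about the same fractional loss per second of stimulation as the start of a long train.

She can expect a time constant near 30 seconds, mainly reflecting recruitment of reserve vesicles. The new rate should replace the old one in her budget once both checks pass.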